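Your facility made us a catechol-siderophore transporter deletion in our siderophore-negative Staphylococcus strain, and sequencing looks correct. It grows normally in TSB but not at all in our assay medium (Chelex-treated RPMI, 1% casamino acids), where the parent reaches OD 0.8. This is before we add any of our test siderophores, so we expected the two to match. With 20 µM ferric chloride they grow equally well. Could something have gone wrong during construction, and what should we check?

A construction problem is possible, but my best bet is that the deletion is fine and your casamino acids are supplying a siderophore substitute. They can contain catechol-like iron carriers, which the parent imports and the mutant cannot. Chelex removes metals but may leave these ligands behind. Rescue by ferric chloride fits, since excess iron bypasses the transporter. The active compound and how widely it occurs are uncertain, so test your lot.

The next possibility is a second mutation acquired during allelic exchange, which sequencing across the deletion would miss. An independently made clone would fix that. Less likely, the deletion disturbs a neighbouring gene or removes a component shared with another iron importer, so check the boundaries against the operon. That would call for a smaller, in-frame deletion of the binding protein gene alone.

The quickest check is to vary the medium. Grow both strains in Chelex-treated RPMI alone, with your current casamino acids, with a different lot, and with purified amino acids, each with and without 20 µM iron. Use matched precultures, wash twice, and start at OD 0.01, since carried-over iron can decide whether a marginal culture grows. If the parent loses its advantage without casamino acids and iron rescues both, the supplement is the likely source.

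The decisive test of the strain is complementation, with empty vector in both parent and mutant. If restoring the deleted genes restores growth, the phenotype belongs to the deletion. If not, we should sequence both genomes and rebuild as needed. That would also confirm that the parent lacks all siderophore synthesis, which matters because S. aureus makes two staphyloferrins.

For your siderophore tests, you want a baseline where neither strain grows much. Use the defined medium, or keep one casamino acid lot and titrate in human apotransferrin, EDDHA or heat-inactivated horse serum (try 0.05 to 0.2%) until the parent just stops growing. Check that a known catechol, such as 50 to 200 µM norepinephrine, rescues only the parent. Include a hydroxamate such as desferrioxamine, if your species uses it, as a control that should rescue both strains. Then compare each strain's OD gain over its own no-siderophore control.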